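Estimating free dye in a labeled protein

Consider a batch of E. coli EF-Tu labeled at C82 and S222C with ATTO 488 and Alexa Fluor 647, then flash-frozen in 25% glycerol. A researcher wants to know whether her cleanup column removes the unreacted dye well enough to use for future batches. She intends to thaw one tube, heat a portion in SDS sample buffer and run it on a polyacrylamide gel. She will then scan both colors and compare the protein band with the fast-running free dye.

Whether a sample's storage history matters depends on what is being read from it. For this construct, it matters when single-molecule FRET is used to count open and closed molecules. A freeze and thaw can unpredictably produce a population at an efficiency of around 0.9 to 1, even with glycerol present, although support for this goes no further than anecdote. Because that population could pass for the closed state, conformational measurements are made on freshly labeled protein by default, and a thawed aliquot is accepted only if its GDP histogram matches a never-frozen one.

Here the protein is heated in SDS before anything is measured. Open, closed and otherwise compact molecules are all denatured, and the gel separates dye that is covalently attached from dye that is not. No signal is being assigned to a conformation, so a fresh GDP histogram would add nothing to the answer.

The ordinary procedure is therefore correct. The researcher should use the frozen tube, stop the gel before the free dye runs off, scan without saturating the detector and judge her column from the free dye in each channel.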